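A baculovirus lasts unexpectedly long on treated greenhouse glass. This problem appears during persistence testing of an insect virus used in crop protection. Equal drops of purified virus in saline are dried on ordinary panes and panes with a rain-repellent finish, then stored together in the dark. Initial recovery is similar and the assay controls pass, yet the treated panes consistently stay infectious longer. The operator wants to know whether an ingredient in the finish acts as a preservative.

Suspect the size of the deposit first. A repellent finish pulls each drop into a bead, crowding the dose into a small area, and crowded virus remains detectable longer. Equal volumes therefore do not ensure a fair test, and smaller drops will not help. As a rough guide, a tenfold density difference can shift survival severalfold.

To diagnose the problem, measure footprints from scaled photographs and divide the infectious units applied by the area actually wetted.

To correct it, apply one dose and volume over equal marked areas, watching for retraction or overflow. Where beading prevents this, scale the dose to the footprint. A drop covering a quarter of the area needs a quarter of the concentration. Record the resulting doses and drying times, because drying speed may also contribute.

To verify the explanation, test both panes at the matched density and at one tenth of it. This matters because the relationship is not established for baculoviruses. If survival follows density regardless of pane, no preservative is needed to explain it. Investigate the ingredients if a gap remains at matched density.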